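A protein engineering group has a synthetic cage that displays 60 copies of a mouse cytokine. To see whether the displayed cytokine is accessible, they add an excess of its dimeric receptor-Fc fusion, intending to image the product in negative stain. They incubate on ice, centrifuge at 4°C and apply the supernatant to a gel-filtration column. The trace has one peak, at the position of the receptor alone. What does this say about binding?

Such a trace arises from two successive separations, since the column sees only what the centrifuge leaves dissolved. Thus, ligand loaded = ligand added − ligand pelleted.

Failure to bind would leave an early peak of bare cages. Its absence points to the pellet. However, a cold spin reports only solubility in the cold, so it cannot establish irreversible crosslinking. Human BAFF 60-mer with excess atacicept is almost insoluble on ice, yet redissolves as intact, coated particles at room temperature. Whether this cage does likewise is unknown, so cool a little mixture and rewarm it.

If it clears, a purification follows, because cold separates the complex from most free receptor and warmth recovers it. Combine 2.5 receptor dimers per ligand subunit, chill for an hour and spin cold. Keep the pellet, checking the supernatant for leftover ligand. Dissolve it at room temperature, run gel filtration at that temperature and keep the early fractions off ice. Confirm both components on a gel, and image beside bare cages to exclude aggregates.

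If cloudiness persists, try dilution, extra receptor or a monovalent binder.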